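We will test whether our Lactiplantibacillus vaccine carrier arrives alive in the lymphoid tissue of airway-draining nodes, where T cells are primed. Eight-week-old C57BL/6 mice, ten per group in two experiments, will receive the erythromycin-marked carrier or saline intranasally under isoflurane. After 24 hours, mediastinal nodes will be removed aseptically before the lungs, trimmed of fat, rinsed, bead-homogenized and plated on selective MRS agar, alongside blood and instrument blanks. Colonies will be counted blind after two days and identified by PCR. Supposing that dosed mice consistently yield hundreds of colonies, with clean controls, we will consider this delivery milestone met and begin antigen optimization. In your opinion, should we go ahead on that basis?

A colony tells us that a living bacterium, or a clump of them, was somewhere in the material we homogenized. We need to see how far that takes us towards the place named in the milestone.

Could the colonies be resident lactobacilli? Selection, PCR and saline controls make that unlikely. Could they have come from the heavily dosed lung or from blood? Removing the nodes first, trimming and rinsing them, and obtaining clean blood and instrument blanks all argue against it. Isoflurane encourages aspiration into the lungs, but that is a legitimate route to these nodes. Hundreds of colonies would therefore be good evidence that live carrier reaches the node as an organ.

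However, a node has compartments. Incoming lymph enters the subcapsular sinus and passes through the medullary sinuses, where macrophages capture particles of bacterial size. T cells are mainly primed in the paracortex, beyond the sinus lining. Rinsing the outside does not empty the sinuses, and bead homogenization mixes their contents with everything else.

So suppose no live carrier ever entered the lymphoid tissue proper. Bacteria sitting in sinus lymph, or recently captured by the lining macrophages, could still give hundreds of colonies with every control clean. That is an ordinary outcome for a filter doing its job. Antigen from those bacteria might still reach dendritic cells and prime T cells, but that would not establish live arrival in the tissue we specified.

I would not declare the milestone met on colony counts alone. I am confident that plating cannot resolve this, although the carrier may well get there. We should add one experiment, sectioning nodes at 24 hours and locating the carrier against LYVE-1, CD169 and CD3 staining, using a viability-linked signal such as a reporter induced after delivery, since ordinary staining also detects dead bacteria. Until that shows live carrier beyond the sinuses, we should claim only viable delivery to the draining node.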